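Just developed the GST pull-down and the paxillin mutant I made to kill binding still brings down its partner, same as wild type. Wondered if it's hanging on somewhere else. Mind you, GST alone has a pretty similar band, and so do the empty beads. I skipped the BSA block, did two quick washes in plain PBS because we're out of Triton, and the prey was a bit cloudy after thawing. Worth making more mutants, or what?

Don't make more mutants yet. With a similar band on GST alone and empty beads, you're looking at background, so this experiment can't tell you whether either paxillin construct binds. The likeliest cause is aggregated prey settling with the beads, helped along by unblocked resin and gentle, detergent-free washes.

Start with the prey. Use a fresh prep or another aliquot, spin it at top speed in a cold microfuge for 15 to 20 minutes, and take only the supernatant. Run samples from before and after the spin to check that you still have protein. A mock tube with no beads is a useful check too, since a band there means prey is precipitating or sticking to the plastic.

Block the beads in 1% BSA for an hour and preclear the prey on GST beads for 30 minutes. Bind for one to two hours at 4 °C in something like 50 mM Tris pH 7.5, 150 mM NaCl, 1 mM DTT and 0.1% NP-40 or IGEPAL. Tween 20 at 0.05 to 0.1% will also do in place of Triton. Wash four or five times with 1 ml of that buffer, and move the beads to a fresh tube for the last wash. Eluting with 10 to 20 mM glutathione at pH 8 leaves more of the stuck material behind than boiling does.

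Try just empty beads, GST and wild type first. If the controls still have a band, use less prey and raise the wash salt to 300 mM. If most of the prey pellets, remake it and use it fresh, or snap-freeze small aliquots with 10% glycerol.

Once wild type is clearly above background, compare the mutant over a few prey concentrations, checking equal bait by Ponceau. If it still binds then, a second site is plausible, as several paxillin partners recognize more than one LD motif, and I'd map it with truncations before making more point mutants.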